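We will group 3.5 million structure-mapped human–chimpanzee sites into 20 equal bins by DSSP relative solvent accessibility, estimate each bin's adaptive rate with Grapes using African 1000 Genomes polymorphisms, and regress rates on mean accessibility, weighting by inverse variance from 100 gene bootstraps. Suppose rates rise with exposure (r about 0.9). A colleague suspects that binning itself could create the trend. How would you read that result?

I would read it as good evidence that the estimated adaptive rate is higher at more exposed residues. Binning would not create that trend.

To manufacture a slope, the grouping would have to depend on the outcome or introduce an estimation bias that changes steadily across bins. Here, the bins are defined by structure, without reference to substitutions or polymorphisms. Each holds about 175,000 separate sites, so none is especially small, and each gets its own Grapes fit. If accessibility were unrelated to the evolutionary pattern, the 20 estimates would scatter around a flat line. The gene bootstraps reflect the clustering of sites within genes, and the weighting limits the influence of noisier bins.

Binning does average away site-to-site variation, so an r of 0.9 describes how closely the bin estimates follow a line, and does not mean that accessibility explains 81% of the variation among residues. Report the positive association, using the slope and its confidence interval to express how much the rate rises from buried to exposed sites.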